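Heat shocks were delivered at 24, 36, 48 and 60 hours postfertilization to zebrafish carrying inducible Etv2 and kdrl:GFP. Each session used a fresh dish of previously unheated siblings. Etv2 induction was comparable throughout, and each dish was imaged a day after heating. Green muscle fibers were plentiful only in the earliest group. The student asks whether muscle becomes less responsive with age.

A fiber count equals the fibers recruited minus those that lose the signal or die. Repeating a normally brief factor can erase that count: four Etv2 shocks 12 hours apart leave essentially no ectopic reporter, although one works well. (Human cultures can convert under continuous ETV2, which merits testing there with and without withdrawal.) Here, however, each embryo was heated once, so repetition contributes no losses. With induction and imaging delay matched, age is the remaining variable. Plot fibers per embryo against age at heating, and read the decline as falling responsiveness.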